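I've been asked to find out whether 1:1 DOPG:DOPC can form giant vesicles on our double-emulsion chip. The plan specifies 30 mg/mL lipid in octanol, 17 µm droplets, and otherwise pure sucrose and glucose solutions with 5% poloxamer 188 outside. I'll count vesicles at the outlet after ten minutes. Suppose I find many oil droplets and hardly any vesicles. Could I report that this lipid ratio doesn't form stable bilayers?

I'd be blaming the ingredient under test for a failure of the whole mixture. An endpoint count can't separate something that was never viable from something another ingredient destroyed on the way. Additives used at their customary level are especially easy to overlook.

The overlooked one here would be poloxamer. My solutions have no glycerol, and at 5% it can then break vesicles during dewetting, perhaps by setting up tension gradients along the surface. That would leave exactly the oil droplets I'm imagining, and I might reject a good lipid ratio. I can't assume this explanation either, because the same concentration works routinely in some hands and fails almost entirely in others. No one has pinned down why.

So that result wouldn't support the report. I'll begin with a small batch carrying an internal dye and a fluorescent lipid. A bright exterior with free oil and few filled vesicles would point to rupture, and I'd repeat with the same lipids at 0.1% w/v poloxamer outside and 0.02% inside. If filled vesicles appeared, the ratio would be cleared. Filled droplets with lasting oil caps would instead mean stalled separation. For those I'd keep the ratio fixed and try what helped in one salt-free setup: confining the droplets at about 1 mm/s, raising total lipid, or spinning for one minute at 2,000 × g.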